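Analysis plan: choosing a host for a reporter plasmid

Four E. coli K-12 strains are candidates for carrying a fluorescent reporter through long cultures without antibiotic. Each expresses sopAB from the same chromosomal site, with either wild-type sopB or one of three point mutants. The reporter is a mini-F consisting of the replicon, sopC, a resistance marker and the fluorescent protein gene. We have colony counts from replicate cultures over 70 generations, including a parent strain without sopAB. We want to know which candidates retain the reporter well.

We will compare loss rates directly from the existing counts. Near-normal stability can be misleading when partition genes are expressed beside their centromere on the plasmid being scored, and weakened alleles then need retesting with the operon supplied separately. Here the operon is chromosomal and the reporter carries only the centromere, so that concern does not apply and no further constructs are needed.

For each culture, we will calculate loss per generation as L = 1 − (Fₙ/F₀)^(1/n), where F₀ is the starting fraction of cells with the reporter and Fₙ is the fraction after n generations. Where the reporter disappears quickly, we will use early time points. Where no plasmid-free colonies appear, we will give an upper bound on loss.

Independent cultures will be the unit of replication. We will tabulate each strain's rate, its uncertainty and its ratio to wild type, with the parent strain providing the partition-free ceiling. Candidates with low rates close to wild type will be accepted as suitable hosts under these growth conditions.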